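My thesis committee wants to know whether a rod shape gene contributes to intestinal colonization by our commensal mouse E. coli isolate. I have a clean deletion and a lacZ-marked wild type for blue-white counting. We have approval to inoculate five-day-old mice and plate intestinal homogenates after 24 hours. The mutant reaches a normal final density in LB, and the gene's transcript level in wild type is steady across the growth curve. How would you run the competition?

Most people would mix two overnight cultures, inoculate the pups, and dismiss the gene if the ratio held. However, some shape mutants look normal in stationary phase, and a defect of tens of fold can then appear negligible. You cannot count on the gut to bring it out, since cells may face bile before they start growing. Test inocula from both phases.

1. Compare the length, width, and branching of both strains in growing and stationary LB cultures. Use the same LB recipe as for dosing, because medium influences severity. Your flat transcript profile does not rule out a change in shape.

2. Set up two arms, pairing stationary mutant with stationary wild type, and exponential mutant with exponential wild type. Let each strain's own growth curve set its harvest, since normal final density can hide a lag. Confirm morphology in the suspensions you administer.

3. Keep live dose and handling the same across arms. Rely on colony counts, as optical density can mislead with deformed cells.

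4. For each pup, take CI = (mutant/wild type in the intestine)/(mutant/wild type plated from its inoculum). Compare the arms directly on log(CI), and express the phase effect as the ratio of their geometric means.

5. Seed broth with the same inocula to find costs unrelated to the host. Briefly expose cells from each phase to bile and plate the survivors to learn whether a fragile envelope is a plausible cause.

Show your committee both indices, labeled by phase. A difference means that the colonization defect depends on inoculum growth phase. Two values near one mean that the gene contributes little in infant mice at 24 hours. If you finish only the overnight arm, say that exponential inocula were not tested, and avoid the word "dispensable."

It is not known how widespread this masking is, and early killing is only a proposed cause, so your arms may well agree.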